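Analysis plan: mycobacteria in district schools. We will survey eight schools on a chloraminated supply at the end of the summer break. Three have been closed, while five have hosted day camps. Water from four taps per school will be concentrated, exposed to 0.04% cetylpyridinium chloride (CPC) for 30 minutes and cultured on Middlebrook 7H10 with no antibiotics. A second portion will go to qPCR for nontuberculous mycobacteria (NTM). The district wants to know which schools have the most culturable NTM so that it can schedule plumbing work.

The primary outcome will be each sample's count adjusted for colony identity. Raw counts could misrank the schools because CPC leaves some competitors alive. Where background is heavy, fewer than a tenth of colonies may be NTM, compared with three quarters or more at clean taps. Agreement with qPCR will not count as confirmation, since stagnation can raise NTM and competitors together.

1. **Sampling.** We will take a first draw and a fully flushed sample at every tap, measuring heterotrophic plate count and disinfectant residual in both.
2. **Screening.** Heterotrophic counts in the thousands of CFU/mL will mark a sample as suspect, while counts below about 200 are reassuring. These guides are unvalidated, so we will check them against our identifications. Closure alone will not be taken as evidence of failure.
3. **Plating.** Samples likely to have heavy background will be plated at several volumes, targeting 1 to 300 colonies. We will run antibiotic-containing medium in parallel and check its NTM recovery.
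4. **Picking.** We will randomly select at least 10% of colonies, and more where NTM are rare. Zero NTM among n picks still permits a share near 3/n.
5. **Identification.** MALDI-TOF will use bead-beating extraction, a mycobacterial library and a mycobacterial positive control. NTM, other organisms, unidentified isolates and failed subcultures will be tallied separately. Unidentified isolates will undergo acid-fast staining or sequencing.
6. **Calculation.** Adjusted CFU/L equals presumptive CFU/L × (NTM isolates ÷ isolates analyzed). No fraction will be shared between taps, schools or flush stages.
7. **Reporting.** We will give both counts and the number analyzed, then rank the schools again. Interim reports will warn that high-background counts may be mostly other organisms.

Where a low adjusted count accompanies high qPCR, we will report both and flag the culture as compromised. That school will not be declared low in NTM, because competitors can hide colonies and CPC kills some NTM, although qPCR also detects dead cells.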